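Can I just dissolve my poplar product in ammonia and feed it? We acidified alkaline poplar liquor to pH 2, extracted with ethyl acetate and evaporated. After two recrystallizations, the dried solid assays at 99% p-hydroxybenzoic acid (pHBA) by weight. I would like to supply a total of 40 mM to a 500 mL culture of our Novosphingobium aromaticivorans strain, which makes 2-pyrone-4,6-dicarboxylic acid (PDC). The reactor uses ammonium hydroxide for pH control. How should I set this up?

Every acid in a feed consumes base when you neutralize it, and each equivalent of base leaves a cation behind. This matters when the crude oil from a pH 2 extraction is neutralized directly. Other acids can then raise the demand to around four ammonium ions per pHBA, making a concentrated feed inhibitory. Such liquor is better extracted near pH 5.5 and back-extracted into water.

Your solid, however, is 99% pHBA by weight. Recrystallization has already removed the other acids, so go ahead and dissolve it as planned.

1. Weigh out 2.79 g, which supplies 20 mmol after allowing for purity.
2. Suspend it in about 150 mL of water and stir in ammonium hydroxide until it dissolves and reaches pH 7. Expect to use about 20 mmol.
3. Make up to 200 mL and filter-sterilize this 100 mM stock.
4. Prepare the culture so that it will reach 500 mL after feeding, supplying about 50 mM glucose on that final volume.
5. Add the stock in four 50 mL portions. Check by HPLC before each addition that it will leave reactor pHBA below 20 mM, since large doses can convert incompletely.
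6. Follow PDC, which should approach one mole per mole of pHBA fed. Pause feeding if pHBA or protocatechuate builds up, because either signals stress.

Your stock contributes 40 mM ammonium. Allowing roughly 0.6 more per pHBA for pH control brings that to about 64 mM. The allowance rests on little evidence, so log your actual base use, and count any ammonium in the medium too. With a total below roughly 100 mM, you have no reason to change anything. Another extraction would only cost you time and material.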